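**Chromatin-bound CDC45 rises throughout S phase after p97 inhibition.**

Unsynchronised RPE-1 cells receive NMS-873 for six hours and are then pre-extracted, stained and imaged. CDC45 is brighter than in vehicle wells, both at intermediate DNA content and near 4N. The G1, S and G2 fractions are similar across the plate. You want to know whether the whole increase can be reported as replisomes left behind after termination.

**Likely cause.** Some signal may come from stalled forks. Inhibiting p97 appears to slow every phase at once, which preserves phase fractions even when cells hardly move. Matching cells by DNA content does not solve this.

**Test.** Follow cells that were replicating before treatment.

1. Give parallel wells 10 µM EdU for 20 minutes, and fix one immediately.
2. Wash the others and add inhibitor or vehicle.
3. Fix at three hours, at six hours, and when vehicle cells finish S phase. Stain for EdU and DNA.
4. For undivided labelled cells, calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). In vehicle, this should climb from about 0.5 towards 1.
5. Measure synthesis with a final EdU pulse in separate wells.

**Action.** If movement and synthesis are normal, excess G2 CDC45 supports an unloading defect. If treated cells lag, report a possible mixture of stalled and terminated replisomes, and confirm retention by depleting LRR1 or UBXN7. Evidence for arrest outside S phase is indirect, so also compare phospho-histone H3 fractions at your dose.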